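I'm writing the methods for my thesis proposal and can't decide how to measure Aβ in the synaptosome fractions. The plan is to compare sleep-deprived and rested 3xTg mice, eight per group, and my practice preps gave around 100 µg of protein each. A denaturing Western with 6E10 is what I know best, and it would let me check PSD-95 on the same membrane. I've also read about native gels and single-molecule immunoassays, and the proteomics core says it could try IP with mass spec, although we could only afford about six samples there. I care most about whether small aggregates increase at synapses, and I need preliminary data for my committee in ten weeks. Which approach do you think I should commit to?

I'd commit to a single-molecule immunoassay configured for aggregates, provided you can access a working one within two or three weeks. Using the same monoclonal for capture and detection excludes monomers, and the sensitivity suits 100 µg preps across all sixteen mice. It won't establish size unless it's imaging-based or you fractionate first.

Pilot it on practice preps with non-transgenic, monomer and synthetic aggregate controls, checking dilution linearity and APP interference. Keep about 10 µg per prep for a Western of PSD-95 and APP.

If it isn't working by week four, switch to an oligomer-selective ELISA. Denaturing 6E10 blots disturb aggregates and confuse them with APP fragments, native gels may lack sensitivity, and six mass spec samples are better saved for confirming identity later.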